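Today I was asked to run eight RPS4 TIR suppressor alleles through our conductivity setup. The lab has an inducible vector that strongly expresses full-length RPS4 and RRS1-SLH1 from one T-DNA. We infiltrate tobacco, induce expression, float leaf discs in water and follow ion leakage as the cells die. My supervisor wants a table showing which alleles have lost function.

Ordinarily I would call any allele with a wild-type leakage curve functional, but the overexpressed pair can mask a TIR defect however precisely I measure death. I will therefore also put each change into GFP-tagged RPS4 residues 1–250 and record leakage with that fragment expressed alone. The wild-type fragment and free GFP will set the range. A repeatable drop with either construct earns the label "impaired," provided early immunoblots show normal accumulation. Where only the fragment fails, my table will record a TIR signaling defect awaiting genetic confirmation.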